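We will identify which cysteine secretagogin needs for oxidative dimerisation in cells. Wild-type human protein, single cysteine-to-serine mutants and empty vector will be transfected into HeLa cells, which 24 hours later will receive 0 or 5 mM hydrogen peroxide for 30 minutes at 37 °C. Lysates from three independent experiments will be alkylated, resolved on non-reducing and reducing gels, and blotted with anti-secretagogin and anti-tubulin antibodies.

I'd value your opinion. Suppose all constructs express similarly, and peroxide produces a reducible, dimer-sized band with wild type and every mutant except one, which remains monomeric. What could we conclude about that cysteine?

Let's follow the protein from synthesis to band. It starts with our plasmid, but could HeLa supply some too? Secretagogin is mainly a neuroendocrine protein, so we expect little or none against an overexpressed construct, and the empty-vector lanes test this directly. Endogenous wild type would also tend to add dimer to a mutant lane, so it could hardly explain one mutant losing its band.

Next comes peroxide. A cysteine can form a disulfide, become glutathionylated or be overoxidised, and at 5 mM some protein may take those side routes or aggregate. That would lower dimer yield, but wild type and the other mutants show that the conditions allow dimers to form. At lysis, prompt alkylation blocks further thiol exchange, and the untreated lanes report background oxidation. For our mutant's dimer to be hidden in the pellet or the well, it would have to vanish selectively and almost completely, which is unlikely if its monomer remains strong and recovery on the reducing gel is comparable.

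On the gel, SDS separates noncovalent partners, so we see only covalently linked species. Reduction collapsing the band tells us the link is a disulfide. Size alone doesn't exclude a similarly sized partner protein, although a homodimer is the natural reading for an overexpressed protein. If the bond joined two different secretagogin cysteines, we would expect two mutants to lose it, and only one does.

So we can conclude that this cysteine is required for peroxide-induced, disulfide-linked dimerisation in these cells, and that the others are individually dispensable. Most likely it bonds to the same cysteine on a second secretagogin molecule, since a conservative serine substitution is less likely to act through misfolding. Mapping the linked peptide by mass spectrometry would prove that. The mutant may still dimerise noncovalently, and behaviour at physiological oxidant levels remains a separate question.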